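A few sharp bands can replace the usual smear of degraded ribosomal RNA when cells given chemotherapy harbor Mycoplasma. How the infection does this is unknown, but the bands are easily credited to the cells themselves, especially as untreated controls look intact. A stock can thus seem normal until treatment exposes its hidden contribution.

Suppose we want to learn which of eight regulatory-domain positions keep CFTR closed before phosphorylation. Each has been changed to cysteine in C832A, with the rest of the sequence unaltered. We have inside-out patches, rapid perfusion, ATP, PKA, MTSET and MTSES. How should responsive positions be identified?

All eight mutants descend from one stock, so any response it has will masquerade as theirs. C832A stands where the infected culture stood, and the reagent where the drug did. Here, though, there is no infection to cure: the targets are probably native cysteines, so their contribution must be measured.

MTSET can lastingly raise the parent's current about threefold, making all eight positions look important. MTSES can inhibit it strongly and irreversibly at 50 µM and is best avoided. Experience differs among laboratories, so test C832A first. Record three minutes in 1 mM ATP, apply 50 µM MTSET to a plateau, wash, and add 75 nM PKA. Treat the mutants identically, accepting only MTSET responses significantly above the parent's. Responsive sites can reach 12- to 21-fold.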